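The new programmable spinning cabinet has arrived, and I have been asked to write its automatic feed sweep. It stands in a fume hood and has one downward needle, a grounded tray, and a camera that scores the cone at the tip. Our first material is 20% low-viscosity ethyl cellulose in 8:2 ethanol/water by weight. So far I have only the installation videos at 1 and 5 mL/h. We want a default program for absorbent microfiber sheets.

Most people would start by ramping until the camera reports instability. That would stop near 10 mL/h, well before this solution recovers. I will program 1, 10, 30, 60, 100, and 150 mL/h and score jet continuity, since the cone normally disappears into the needle at the last two settings. Those should deliver porous, unbeaded microfibers, more regular than at 1 mL/h, without splatter. The window is unconfirmed on this cabinet, so I will verify pump capacity and inspect repeat samples by electron microscopy before saving a default.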